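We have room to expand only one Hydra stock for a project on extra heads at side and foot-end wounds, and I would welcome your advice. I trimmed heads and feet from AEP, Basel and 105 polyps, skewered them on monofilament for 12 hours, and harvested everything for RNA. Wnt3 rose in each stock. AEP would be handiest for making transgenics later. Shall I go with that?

Early Wnt expression rises after wounding whether or not a head will follow. Basel and 105 go on to form ectopic heads, but AEP apparently does not, so favor Basel. The evidence is narrow and covers transverse wounds, so confirm it before expanding. Remove heads and feet, impale each stock crosswise for 12 hours, and count ectopic tentacles on day four. For foot-end heads, thread trimmed Basel lengthwise for 12 hours and then amputate the oral half. Left attached, that regenerating end suppresses the head you want.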